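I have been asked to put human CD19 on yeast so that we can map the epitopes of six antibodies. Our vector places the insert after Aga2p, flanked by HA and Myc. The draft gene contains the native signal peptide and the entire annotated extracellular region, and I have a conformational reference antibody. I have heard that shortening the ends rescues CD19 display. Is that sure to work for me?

Yes, it will improve display, because this is the very protein and orientation in which the effect holds. Keeping the signal peptide and the 13 mostly hydrophobic membrane-proximal residues drives both tags down and all but erases conformational binding. The latter segment is damaging by itself. I think it likely that the segments also interfere with folding, though aggregation inside the cell is only a candidate explanation, as is poorer delivery through membrane association or cleavage.

My main job is therefore to replace the single draft gene with a small set. I will order P20 to P278, that core with each segment added separately, and the core with both. I will check that the cuts spare structural cysteines and any epitope we know we need.

Each construct gets three independent overnight inductions in SG-CAA at 20 °C. I will stain at 4 °C for 30 minutes, using anti-HA at 10 nM and the other reagents at 67 nM, and compare both tags and reference antibody binding. Removing both segments gives the best construct.

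I must not promise strong antibody staining yet. Trimmed wild type displays well but binds near background, owing to its own limited stability and folding. It also aggregates when secreted from HEK293 cells, so making it soluble would not get me around this.

I will then randomly mutate the trimmed gene at around three nucleotide changes per copy and sort for conformational binding relative to display. That should give roughly tenfold or greater binding signal and variants that yield soluble monomer, which I will verify by size-exclusion chromatography. Once I have a clear signal, I will confirm that it reports folding by holding cells for 10 minutes on ice or at 45, 55, 65 or 75 °C, cooling them, and looking for lost binding.

I will trim first, stabilize second, and map the six antibodies on the resulting variant.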